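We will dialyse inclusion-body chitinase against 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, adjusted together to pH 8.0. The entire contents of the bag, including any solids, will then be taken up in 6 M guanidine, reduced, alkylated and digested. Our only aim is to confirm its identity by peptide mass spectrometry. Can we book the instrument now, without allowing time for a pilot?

The adjustment erases a change made by an additive, which matters if the result depends on what that change achieves. Arginine free base gives pH 10–10.5, probably assisting folding, and titrating it away can make chitinase aggregate. That would spoil a measurement of soluble or active enzyme.

Here, however, any precipitate is kept and everything is unfolded again. Folded and aggregated chains have the same sequence, so the identification cannot change and no pilot is needed.

1. Book the instrument and make the buffer as drafted.
2. Rinse the bag with the guanidine solution when collecting its contents.
3. Reduce, alkylate, dilute and digest as usual.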